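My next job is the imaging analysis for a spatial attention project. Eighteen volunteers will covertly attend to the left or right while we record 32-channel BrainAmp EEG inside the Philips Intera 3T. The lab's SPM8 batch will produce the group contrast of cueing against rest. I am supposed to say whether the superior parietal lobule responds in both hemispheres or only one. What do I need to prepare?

Before I read any activation map, I need to know where the model was fitted. Bench experience with this equipment is that left parietal cortex can be dark enough to be treated as non-brain, sometimes in most participants. The cables might be responsible, or the cap, or uneven coil sensitivity, but my plan is the same in each case.

SPM retains a voxel only if it exceeds 80% of the global mean in every volume, and the group analysis retains only voxels that everyone has. One volunteer could therefore erase the left lobule, and it would look inactive at any statistical threshold.

So I will lay the group mask and all eighteen first-level masks over the anatomy and calculate the included fraction of each lobule. Then I will search each mean functional image for dark patches that match any holes.

If usable cortex has been excluded, I will rescale the normalised, smoothed data. That is a workable fix, although it has not been shown to outperform altering the mask.

1. I take each volunteer's smoothed mean image, M.
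2. I average those images into a grand mean, G.
3. I compute C = G / M at each voxel, guarding against near-zero values of M.
4. I multiply every smoothed volume from that volunteer by C.
5. I refit the first-level and group models and confirm coverage.

This only lifts people to the group average, so darkness they all share will remain. For leftover holes I will try a lower intensity threshold with an explicit brain mask, watching for noisy voxels.

Multiplication raises noise along with signal, so I will compare temporal signal-to-noise ratio across hemispheres. I will also regress the cueing estimates on regional attenuation, 1 − M / G. A relationship would suggest residual artefact, and its absence in eighteen people would be only modest reassurance.

I will compare hemispheres where both have been tested with usable signal, and report any cortex without it as not assessable.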